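Anyone growing colon cell sheets would assume that a membrane which keeps them healthy in air is a good support. But I read that sheets on standard small-pore membranes break down once their upper side loses oxygen and meets bacteria. Collagen film on a large-pore membrane keeps them whole, possibly in part by softening the surface.

The fungus Aspergillus fumigatus sets a similar trap. Deleting its enzyme Och1 seems to change nothing in minimal medium. In complex broth, the parent makes protein-linked sugar chains that the mutant lacks, probably because the broth induces the gene. Both times, a real difference stays hidden until conditions call on it.

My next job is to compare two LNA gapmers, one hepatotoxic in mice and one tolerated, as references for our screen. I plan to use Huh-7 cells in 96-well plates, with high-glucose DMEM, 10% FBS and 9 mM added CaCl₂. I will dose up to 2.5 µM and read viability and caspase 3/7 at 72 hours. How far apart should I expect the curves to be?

I too would be comparing things in a setting that may never test their difference. My oligos correspond to the two membranes or strains, and glucose medium to the air or minimal medium. Cells making much of their ATP by glycolysis can tolerate mitochondrial injury, which probably contributes to gapmer toxicity. So the curves may lie close together, and I might wrongly blame delivery.

The analogies can't choose my medium, but galactose forces respiration and can make a toxic gapmer's killing and caspase activation much clearer. I'll use glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, alongside matched glucose plates, each normalised to its own oligo-free wells. The gapmer evidence is too thin to predict a fold gain, so I'll sample days two to five and keep the time that best separates the pair while untreated cells remain healthy.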